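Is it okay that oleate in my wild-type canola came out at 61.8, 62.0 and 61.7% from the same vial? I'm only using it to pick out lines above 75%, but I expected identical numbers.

Yes, that's good repeatability. Your readings average 61.8% with a standard deviation of about 0.15 percentage points, and the value is typical of conventional canola. Small differences in injection and peak integration mean that repeat GC runs rarely match exactly.

Your cutoff is 13 points above the wild type, so carry on with the screen:

- One injection per sample is enough, since seeds and plants vary more than your instrument does.
- Include the wild type in each batch to catch drift or a misassigned peak.
- Retest lines within a couple of points of 75% using a fresh seed sample, which tells you more than reinjecting the vial.

If the lines are still segregating, analyse half seeds individually, because a bulk sample can hide a high-oleate seed worth growing on.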